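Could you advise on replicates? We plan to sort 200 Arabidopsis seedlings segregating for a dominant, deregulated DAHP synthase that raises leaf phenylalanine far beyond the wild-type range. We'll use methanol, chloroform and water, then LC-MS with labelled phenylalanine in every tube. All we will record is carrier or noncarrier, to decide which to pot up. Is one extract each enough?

Instrument drift is the obvious concern over so many injections, but your labelled standard corrects for it.

More interesting is that you are extracting a compound alongside a fragile precursor. When preparation turns one into the other, the product reads high wherever the precursor is plentiful. Carriers accumulate arogenate, and unbuffered extraction converts about half to phenylalanine, inflating it up to sixfold. Anyone reporting concentrations would need pH 10 phase separation, an alkaline extract and chromatography that resolves the pair.

You, however, only want to sort plants. Noncarriers have little arogenate and stay low, while conversion pushes the already high carriers higher. It cannot reverse the call.

Keep the water extraction and take one sample per seedling. Include known plants of both kinds in each batch, put the cutoff between them, and pot up the high group.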